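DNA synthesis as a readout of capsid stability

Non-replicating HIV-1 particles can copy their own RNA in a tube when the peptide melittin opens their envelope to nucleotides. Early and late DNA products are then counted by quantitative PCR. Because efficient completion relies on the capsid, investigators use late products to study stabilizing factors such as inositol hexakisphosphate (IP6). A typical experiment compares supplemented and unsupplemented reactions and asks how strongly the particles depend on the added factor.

Select the melittin dose by the IP6 response it reveals. Yield alone is a poor guide, because synthesis can require less melittin than IP6 dependence does. At 50 nM capsid protein, doses under about 2.5 µg/mL can give substantial late DNA without supplementation, possibly because residual envelope stabilizes the core.

Take 10 µg/mL as a provisional dose and bracket it with 1, 2.5, 5 and 20 µg/mL, keeping particles and buffer constant. Prepare every dose with and without 40 µM IP6, and include controls that omit melittin or dNTPs. Measure both products after 16 hours at 37°C.

Plot late copies with IP6 divided by late copies without it. Where the denominator matches the no-dNTP control, the value is a minimum. Work on the high plateau of this curve, at a dose that preserves good supplemented yield.

The low-dose effect rests on sparse qualitative evidence, and the membrane explanation has not been shown directly. Repeat the series when the melittin lot, particle concentration or lipid contamination changes.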